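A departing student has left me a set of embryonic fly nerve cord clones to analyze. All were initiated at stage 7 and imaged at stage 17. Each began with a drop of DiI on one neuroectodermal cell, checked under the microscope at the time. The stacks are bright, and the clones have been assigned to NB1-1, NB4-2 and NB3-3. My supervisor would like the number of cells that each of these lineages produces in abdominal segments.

Calling these counts underestimates just because labeling was done at one early stage would attach a false warning to good data. That worry belongs to heat-induced Flybow clones, where recombination appears to follow delamination and often the first division. There, first-born neurons drop out, and late lineages call for a separate stage 11 cohort.

These clones began with dye in the membrane of a neuroectodermal cell. The label was already present when the neuroblast formed, however late that happened, and it passed to the first daughter along with all the others. No recombination was needed. I can expect aCC and pCC in NB1-1 and RP2 in NB4-2, and I have no reason to request a later labeling series for NB3-3.

I will go ahead with ordinary counting. After excluding damaged preparations, I will step through each stack, mark every labeled cell body once and group the abdominal clones by lineage. I will report the median, range and number of clones, treating them as complete lineages up to the stage imaged.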